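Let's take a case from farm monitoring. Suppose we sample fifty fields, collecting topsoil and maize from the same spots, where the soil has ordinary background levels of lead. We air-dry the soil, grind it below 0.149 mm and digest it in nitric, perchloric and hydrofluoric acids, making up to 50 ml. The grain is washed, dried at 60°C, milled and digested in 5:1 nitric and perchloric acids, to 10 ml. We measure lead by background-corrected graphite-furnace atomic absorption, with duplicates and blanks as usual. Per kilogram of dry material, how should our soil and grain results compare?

Your two digestions rely on different properties of the material. Nitric and perchloric acids work well on plant tissue because it is almost entirely oxidisable, with little lead locked in minerals. Washed maize grain, mostly starch and very low in silica, fits that assumption. Soil does hold lead within silicates, but your fine grinding and hydrofluoric acid deal with that. Lead is also not appreciably volatile at drying or wet-digestion temperatures, so neither preparation should lose much.

The furnace relies on lead behaving alike in samples and standards. Residual perchlorate and chloride can suppress its signal in ways that background correction does not fix, so fume off the excess acid and use the usual matrix modifier. Any remaining bias is likely to be tens of percent at most, whereas erasing the expected difference would take an error of about a hundredfold.

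The method also assumes that the sample contributes more lead than the reagents, and here the grain has less margin. As a rough example, 0.5 g at 0.02 mg/kg in 10 ml gives only 1 µg/L, close to furnace quantification limits. Dirty acid or soil dust could noticeably inflate that, but washing and blanks address these, and neither would plausibly bring grain near soil levels. The underlying gap is large because lead binds strongly to soil, most of what roots absorb stays there, and very little reaches the husk-protected kernels.

You should find far more lead in the soil: roughly 10–40 mg/kg, against roughly 0.01–0.1 mg/kg or less in grain, a difference of about two to three orders of magnitude. Calculate each result using its own volume, dilution and sample mass, and correct the air-dried soil for its few percent of moisture. Some grain samples may need reporting as below the quantification limit, but the comparison will stand.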